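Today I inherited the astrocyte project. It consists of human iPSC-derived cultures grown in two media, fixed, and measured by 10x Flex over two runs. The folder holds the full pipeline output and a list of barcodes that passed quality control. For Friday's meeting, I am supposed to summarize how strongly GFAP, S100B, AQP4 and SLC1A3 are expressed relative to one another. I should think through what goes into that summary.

Each number in the gene matrix is made by adding counts from roughly three probe pairs. I can't assume they pull equal weight, since one can exceed its neighbor a hundredfold. If AQP4 has one productive probe and GFAP has three, I could report a threefold difference that isn't biological.

So my first job is to load the raw probe matrix and subset it to the accepted barcodes. I'll get per-probe means with zeros left in and both media pooled, then plot r, each mean over its gene's maximum. If a marker is barely detected, I won't trust its ratios.

Anything with r under 0.2 comes out, with the same list serving both runs. About two probes per gene may remain, though I shouldn't tune toward that. Each cell then gets the average of its surviving probes for each gene, followed by normalization.

I still need to see that the dominant probes light up astrocytes and that I haven't discarded a rare population's signal. I'll rerun at 0.1 and 0.3 and put everything beside the default totals. This isn't known to be more accurate, and neither version counts transcripts absolutely, so I'll flag any ordering that changes.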